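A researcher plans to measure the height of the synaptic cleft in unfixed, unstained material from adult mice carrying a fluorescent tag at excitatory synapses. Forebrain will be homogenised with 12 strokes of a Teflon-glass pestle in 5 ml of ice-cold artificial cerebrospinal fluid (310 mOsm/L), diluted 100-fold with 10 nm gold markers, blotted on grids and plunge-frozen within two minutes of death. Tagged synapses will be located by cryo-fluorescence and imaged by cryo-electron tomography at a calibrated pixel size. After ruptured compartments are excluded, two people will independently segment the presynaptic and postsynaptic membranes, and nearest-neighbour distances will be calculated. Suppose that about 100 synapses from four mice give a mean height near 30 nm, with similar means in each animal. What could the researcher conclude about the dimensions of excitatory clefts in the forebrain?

The researcher could reasonably conclude that the tagged class of excitatory synapses in adult mouse forebrain has a mean cleft height of about 30 nm in the unfixed, hydrated state. Individual clefts may be narrower or wider, so she should report the distribution and the membrane landmarks used.

The method avoids the fixation, dehydration and staining that can alter membrane spacing. Fluorescence establishes synapse identity, calibration sets the scale, and independent segmentation checks the placement of the membranes. Agreement among four mice shows that no single preparation drives the result.

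Homogenising or blotting could bias all four preparations alike, but to shift the mean substantially, they would have to leave most clefts deformed at the moment of freezing. That is unlikely. The membranes are tied together by many adhesion complexes that set their spacing, which is why they remain attached when terminals are sheared from their axons. Shear tends to tear the thin connecting processes, and ruptured compartments are excluded. The medium is approximately isotonic, so there is little osmotic distortion. Blotting can flatten large compartments, but it acts mainly through the thickness of the film, whereas clefts are best measured edge-on, with their height lying in its plane. Freezing within two minutes also leaves little time for adhesion proteins to degrade.

A mean near 30 nm is therefore a sound estimate of native cleft height for these synapses.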